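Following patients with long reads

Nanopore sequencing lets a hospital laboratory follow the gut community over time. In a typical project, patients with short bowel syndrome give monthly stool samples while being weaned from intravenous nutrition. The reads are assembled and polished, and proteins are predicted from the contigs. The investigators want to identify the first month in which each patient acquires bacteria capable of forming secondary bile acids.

Longer reads do not make a gene label more specific. An assembly may contain matches to baiA, baiB, baiCD, baiF and baiH when the stool holds almost entirely primary bile acids, probably because other bacteria encode related enzymes. Dating acquisition from a majority of the genes can therefore place it far too early.

Date it from baiE. Search the predicted proteins against references from uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25 as well as Clostridium scindens, with homologs as decoys. A search using C. scindens alone leaves negative months in doubt, and making that search more permissive can collect baiE-like genes unconnected to a complete operon.

Next, examine each contig carrying baiE. A neighboring baiG or baiI reinforces the call, but a producer need not have both. If neither appears, mark the month as provisional and review the alignment. Search the unassembled reads before accepting a negative, because rare carriers may not assemble.

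These markers have had little validation, so measure deoxycholic and lithocholic acids on either side of the apparent transition.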